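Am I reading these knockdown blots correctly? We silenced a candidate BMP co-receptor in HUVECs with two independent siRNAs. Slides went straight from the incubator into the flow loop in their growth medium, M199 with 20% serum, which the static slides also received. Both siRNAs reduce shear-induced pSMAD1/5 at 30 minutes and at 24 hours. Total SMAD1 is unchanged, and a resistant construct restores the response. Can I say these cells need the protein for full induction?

Blots like these arise either when cells need the protein at normal ligand levels or when starvation leaves so little BMP9/10 that help with capture becomes essential. The latter can make Endoglin look indispensable during brief flow in 0.2% serum.

Your cells stayed in 20% serum, which supplies roughly 100–3,000 pg/mL BMP9, above ALK1's half-maximal point near 50 pg/mL. The defect also persists after adaptation. Go ahead with the ordinary reading: compare knockdown with control at each time, and report that full induction requires your protein in cultured HUVECs.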